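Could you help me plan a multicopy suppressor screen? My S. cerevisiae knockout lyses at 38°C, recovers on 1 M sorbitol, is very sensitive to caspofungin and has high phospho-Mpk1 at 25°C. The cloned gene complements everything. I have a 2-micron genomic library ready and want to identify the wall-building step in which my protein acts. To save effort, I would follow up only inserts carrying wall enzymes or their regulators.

Settle why the cells lyse before choosing that filter, because it could discard your most informative insert. Trapped glycerol can raise turgor enough to give these phenotypes even with a fortified wall. Complementation only confirms which gene is responsible.

Start building the triple mutant with gpd1Δ and gpd2Δ now, as this tests causation and single deletions can miss the effect. Score lysis, basal phospho-Mpk1 and caspofungin sensitivity, preferably in homozygous diploids, which pick up suppressors less readily.

Meanwhile, measure density-normalized intracellular glycerol in unstressed knockout, wild-type and fps1Δ cultures. Also wash log-phase knockout and wild-type cells into water at about 0.7 A600, and track the fraction of starting absorbance with and without 150 µg/ml Zymolyase 20T.

Keep your filter if the knockout digests quickly, has ordinary glycerol and gains nothing from the deletions. If it digests slowly, accumulates glycerol and is rescued, test multicopy FPS1, which encodes the glycerol export channel, before screening. Wall-related hits might then merely help cells withstand pressure. If the results conflict, keep every insert, since even true wall mutants can resist digestion.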